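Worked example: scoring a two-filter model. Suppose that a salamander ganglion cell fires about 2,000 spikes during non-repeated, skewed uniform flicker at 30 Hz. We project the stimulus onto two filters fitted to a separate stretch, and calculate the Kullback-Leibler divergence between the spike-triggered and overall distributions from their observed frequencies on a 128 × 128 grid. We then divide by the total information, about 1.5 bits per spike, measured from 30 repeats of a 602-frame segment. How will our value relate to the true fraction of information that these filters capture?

Suppose the calculation reports that the filters capture 120% of the information, although they were fitted to separate data and the repeats were stable. Two projections cannot carry more single-spike information than the whole stimulus, so one of the estimates must be wrong. Separate fitting prevents the filters from exploiting noise, but the histogram is still built and scored on the same spikes.

That histogram spreads 2,000 spikes over 16,384 bins. Even if they concentrate in a region of one or two thousand bins, each holds only a spike or two. Chance clumps and gaps then look like stimulus selectivity, inflating the divergence. The usual approximation for this bias is the number of relevant bins divided by 2N ln 2, where N is the spike count. For 1,500 to 3,000 bins, that gives roughly 0.5 to 1 bit per spike. The formula is crude with such sparse counts, but the error is clearly a large share of 1.5 bits.

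The denominator could also be biased upward, which would partly compensate. However, it has only 602 time bins at frame resolution, and a cell firing a few spikes per second supplies around 2,000 spikes over 30 repeats. Its bias is therefore roughly 0.1 to 0.2 bits, too small to cancel the numerator's. The short segment may also be somewhat unrepresentative, but that error has no fixed direction.

The value will thus substantially overestimate the true fraction and may exceed 100%. Filters that really capture 80%, or 1.2 bits, could score roughly 110 to 140%. A better estimate uses about 10 to 15 bins per axis, extrapolates both information values to infinite data by subsampling, and checks stability across grid sizes. Repeating the calculation with spike times shifted relative to the stimulus will expose the problem by returning substantial information where there should be none.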